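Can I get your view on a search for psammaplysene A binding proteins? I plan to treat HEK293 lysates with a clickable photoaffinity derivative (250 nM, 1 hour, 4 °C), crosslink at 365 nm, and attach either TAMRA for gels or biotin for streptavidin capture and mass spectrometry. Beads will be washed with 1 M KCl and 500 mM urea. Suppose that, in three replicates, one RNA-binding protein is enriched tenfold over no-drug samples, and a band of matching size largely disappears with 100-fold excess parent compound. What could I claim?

Ultraviolet light attaches the probe covalently to proteins it is touching, and the two readouts then answer different questions. Tenfold enrichment in three replicates shows that recovery of this protein depends reproducibly on the probe, beyond any sticking to the beads. Loss of the band with 25 µM parent compound indicates that labeling is competable, as expected for a saturable site and unlike most incidental photolabeling. Labeling at only 250 nM is also encouraging, although it does not measure affinity.

One might wonder whether adding the crosslinker and click handle has destroyed the compound's activity. If so, the probe could miss a real target or pick up proteins that recognize only the added groups. The second possibility is what your competition addresses: unmodified psammaplysene A has neither group, yet it blocks labeling. The evidence for binding therefore comes from the parent itself, whether or not the derivative retains its cellular effects. Missed targets would make your list incomplete without undermining this hit.

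The gel and mass spectrometry results are linked by molecular weight, which makes it likely that they concern the same protein. Your washes should remove many associated partners, and a fluorescent band on a denaturing gel reflects covalent labeling. You can confirm the assignment by immunoblotting the streptavidin eluates with and without competitor. Binding to purified protein would establish whether RNA or another partner is needed, and knockdown would be the next step towards asking whether the protein mediates the compound's effects.

You could claim that you have identified this RNA-binding protein as a strong candidate psammaplysene A binding protein in HEK293 lysate, supported by reproducible photoaffinity enrichment and by parent compound competition of a band of matching size.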